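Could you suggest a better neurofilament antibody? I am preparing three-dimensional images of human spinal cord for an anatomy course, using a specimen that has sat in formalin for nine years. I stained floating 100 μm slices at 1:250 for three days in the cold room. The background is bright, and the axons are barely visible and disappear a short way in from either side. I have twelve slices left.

Keep your antibody for now, since it may simply not have reached the interior. Put two slices in buffered saline under an ultraviolet lamp for 18–24 hours to dim that background. Permeabilize and block, then give one slice fresh 1:250 primary on days zero, three and six, keeping the other as a no-primary control. On day nine, wash both and apply fresh secondary twice, for two hours each. Skip retrieval and clearing. This often rescues archived brain, but cord needs checking, so look for continuous axons at mid-depth. Shop for a replacement only if that fails.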